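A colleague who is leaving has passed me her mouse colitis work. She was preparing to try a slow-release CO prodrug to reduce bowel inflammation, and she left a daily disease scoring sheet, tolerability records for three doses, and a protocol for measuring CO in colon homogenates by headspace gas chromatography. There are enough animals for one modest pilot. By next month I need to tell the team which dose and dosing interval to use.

Most people would begin by assaying colons and keeping the first dose that lifts CO above control, and that was my instinct too. But tissue makes and retains its own CO, and inflammation can alter production through heme oxygenase. A brief therapeutic addition could disappear within that background. By 16×(SD/difference)², detecting a shift of one SD already takes about 16 mice per group. I could keep escalating well past a dose that helps.

So I'll spend the animals on disease response. Each tolerated dose will run beside its CO-depleted product, starting with about six mice per arm. I'll compare dosing intervals side by side with the weekly amount held constant. Scoring will be blinded, and the analysis will account for repeated observations of each mouse.

I'll commit now to the lowest tolerated regimen that improves the disease course by a preset, useful margin, with a 95% interval excluding no benefit. Histology will check that choice. I don't know whether colon CO tracks improvement, so it stays descriptive until I've tested that relationship.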